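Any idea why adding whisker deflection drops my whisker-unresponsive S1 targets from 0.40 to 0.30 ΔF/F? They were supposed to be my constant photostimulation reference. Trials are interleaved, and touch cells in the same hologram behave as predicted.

Most likely the deflection recruits inhibition onto those cells. In layer 2/3 barrel cortex, the net suppression falls mainly on cells the whiskers don't drive, which calcium imaging barely shows until you make them fire. Well-driven cells respond at about the sum of their separate whisker and light responses, so both your touch cells and the size of your drop fit.

I'd check these in order, starting with your existing data:

1. Neuropil oversubtraction is less likely but quickest to exclude. Whisker input brightens the neuropil, so subtracting too much creates a drop. Compare uncorrected traces, and if the gap appears only after correction, check whether it survives coefficients from 0.5 to 0.8. A similar 0.10 dip on whisker-only trials in otherwise silent cells suggests the coefficient needs refitting.

2. Movement could shift cells off their spots, though your well-behaved touch cells argue against it. Compare registration offsets and repeat the analysis on still trials.

3. If the drop survives both, test inhibition by delaying photostimulation 0, 50, 150 and 500 ms after deflection. Suppression should fade with delay and grow with deflection strength.

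If it is inhibition, report it as a result and use photostimulation-only trials as your efficacy reference. Don't normalise combined trials to these cells, since that would inflate your touch cells by a third when they need no correction. If you need equal added activity, calibrate the unresponsive cells' power during deflection.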